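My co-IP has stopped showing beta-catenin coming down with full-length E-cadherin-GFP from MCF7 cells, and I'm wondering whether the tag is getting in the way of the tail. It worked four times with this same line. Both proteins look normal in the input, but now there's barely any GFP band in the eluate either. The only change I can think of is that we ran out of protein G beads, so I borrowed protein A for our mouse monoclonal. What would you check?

The bead swap is the likeliest culprit, so check your antibody's isotype. Mouse IgG1 binds protein A poorly but protein G well. Losing GFP from the eluate means you aren't capturing the bait, and four successful runs argue against tag interference.

Split one lysate between protein A and fresh protein G, using about 2 µg antibody and 20 µL beads each, and blot the unbound fractions alongside the eluates. Protein G should restore both bands. If you can't get any, use anti-mouse IgG beads, GFP nanobody beads, or a rabbit anti-mouse bridge on the protein A.

If your antibody is IgG2a or IgG2b, protein A should work, so suspect the condition of the borrowed beads. Should protein G also fail, try a fresh antibody aliquot and fresh buffers.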